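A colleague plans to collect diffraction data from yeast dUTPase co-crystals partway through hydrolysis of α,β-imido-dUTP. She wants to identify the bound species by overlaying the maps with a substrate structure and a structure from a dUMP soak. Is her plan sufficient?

She should also keep identical co-crystals until their leaving-group density disappears. In Mason-Pfizer monkey virus dUTPase, where this takes over 4 days, the resulting dUMP pose fills an extra peak beside the α-phosphorus of partly reacted crystals. Soaked dUMP misses that peak. The difference is unproven for yeast, so her soak remains suitable if the leaving group is weak and the overlay puts a product oxygen in any such peak. If the peak stays empty, she should test a mixture of substrate and aged product before proposing pentacovalent phosphorus.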